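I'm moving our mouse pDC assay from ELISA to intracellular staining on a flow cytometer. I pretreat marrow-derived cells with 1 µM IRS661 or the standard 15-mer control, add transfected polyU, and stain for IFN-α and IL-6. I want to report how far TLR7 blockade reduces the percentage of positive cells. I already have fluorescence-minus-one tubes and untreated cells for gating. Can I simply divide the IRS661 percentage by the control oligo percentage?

That ratio could mislead you even with perfect gates, because your control may make cells produce cytokine. At your dose, the standard 15-mer can evoke IL-6 and IFN-α from mouse pDCs on its own. With polyU present, it can add IL-6 while barely affecting IFN-α, so blockade looks too strong on one channel and nothing seems wrong on the other. The evidence comes from a single group, so check how it translates to your staining.

Switch to scrambled IRS661, also at 1 µM. It should be an all-phosphorothioate 20-mer of identical composition, with the 5′ inhibitory motif disrupted and no CpGs or G runs introduced.

Split each culture into medium, transfection reagent and polyU complex groups, then give each group vehicle, scramble or IRS661. Stain all nine samples for both cytokines. Over independent cultures, the scramble should add no positive cells without polyU and should track vehicle with it. Discard a scramble that activates, and reduce both oligo doses if it suppresses.

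Finally, subtract the unstimulated vehicle percentage and compute 1 − (IRS661 / vehicle). If substituting scramble for vehicle changes the answer, the control is still contributing.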